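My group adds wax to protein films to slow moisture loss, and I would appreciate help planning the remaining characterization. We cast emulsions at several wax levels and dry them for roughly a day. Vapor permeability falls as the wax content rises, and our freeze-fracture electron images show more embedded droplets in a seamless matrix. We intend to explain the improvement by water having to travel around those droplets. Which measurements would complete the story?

First find out whether wax has also collected at the faces, since that could lower permeability too. Your images mostly capture fracture texture, which may stay seamless across a change in composition.

1. Prepare the same films with Sudan III in the wax, plus a lipid-free control. Hold spare dyed emulsion at the drying temperature for the whole drying period and watch for a colored cream.
2. Give most attention to cross-sections viewed at around 200× with differential interference contrast optics. Look for dye concentrated along either edge, using the control to discount optical artifacts. An underside band is possible even when the emulsion creams upward.
3. Scan multiple areas of each face by electron microscopy at 1000–2500× for porous or uneven deposits.
4. Treat contact angle, gloss and permeability relative to the control as supporting information, because roughness and lipid chemistry influence them.

If bands appear, describe partial stratification and include it in your explanation. Evenly spread dye with consistent surfaces justifies "dispersed". Support for missed layers is only qualitative, and finer droplets, emulsifiers or quicker drying may prevent them.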